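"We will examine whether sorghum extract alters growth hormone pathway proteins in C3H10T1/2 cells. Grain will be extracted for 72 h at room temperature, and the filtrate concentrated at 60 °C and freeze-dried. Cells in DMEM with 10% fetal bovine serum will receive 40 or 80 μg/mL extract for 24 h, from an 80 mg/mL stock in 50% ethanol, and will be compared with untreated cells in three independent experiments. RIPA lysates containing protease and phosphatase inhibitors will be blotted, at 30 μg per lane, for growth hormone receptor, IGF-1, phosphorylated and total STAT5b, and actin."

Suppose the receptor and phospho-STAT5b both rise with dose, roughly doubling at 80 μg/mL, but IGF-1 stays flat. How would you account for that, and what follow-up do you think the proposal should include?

Because the comparison is with untreated cells, ethanol rises in step with the extract and deserves a calculation. The top dose is a 1,000-fold dilution of a 50% stock, giving 0.05% ethanol, or about 9 mM, and the lower dose gives half that. Effects on growth hormone signalling generally require tens of millimolar or more and tend to be inhibitory. Ethanol is therefore very unlikely to double both the receptor and phospho-STAT5b. A matched vehicle is a sensible addition, but its absence does not overturn the reading.

The flat IGF-1 needs more care. IGF-1 is secreted, so a lysate contains mainly the small pool in transit, and production could rise substantially with little change in that band. These mesenchymal cells may also induce IGF-1 only weakly in response to STAT5b, or on a different timescale. A flat lysate band thus neither contradicts upstream activation nor shows that output is unchanged.

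The likeliest account is that the extract increases receptor abundance and STAT5 activation, provided phosphorylation rises relative to total STAT5b. More receptor could make the cells more responsive to bovine growth hormone in the serum, although the parallel increases do not establish that one causes the other. Most phospho-antibodies also recognise the equivalent site in STAT5a.

The proposal should add Igf1 qPCR, with Ghr and the STAT5 targets Socs2 and Cish, over roughly 2 to 24 hours, and measure secreted IGF-1 in low-serum medium using an assay that removes binding-protein interference and includes cell-free blanks. A 15-minute growth hormone pulse after extract pretreatment and serum withdrawal would test for increased sensitivity, while receptor knockdown and JAK2 inhibition would test dependence on the pathway. These should include 0.05% ethanol throughout and a viability check. If IGF-1 transcript and secretion both stay flat, the extract enhances upstream signalling without inducing IGF-1 in these cells.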